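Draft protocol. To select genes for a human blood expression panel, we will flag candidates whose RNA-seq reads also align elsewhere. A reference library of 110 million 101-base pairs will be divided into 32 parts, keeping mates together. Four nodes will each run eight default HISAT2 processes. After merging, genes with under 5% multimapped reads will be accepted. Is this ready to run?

Comments. Broken pairs would be the usual objection, but your division preserves mates. My concern is that 32 searches will each rely on clues gathered from their own input. Pooling their answers afterwards cannot recover what pooled clues would have revealed.

For HISAT2 the clues are splice junctions, which probably serve more to uncover extra placements than to break ties. At this chunk count, expect roughly a tenth fewer secondary alignments, though the size may vary. Borderline genes could wrongly pass your filter.

Splitting makes some multimapped reads appear unique, so amend the protocol:

1. Align the library unsplit, in one multithreaded process, as well as in 32 parts.
2. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Do not rely on alignment rate.
3. Compare each candidate's multimapped fraction between runs.
4. Reject genes that meet the 5% limit only in the split run.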